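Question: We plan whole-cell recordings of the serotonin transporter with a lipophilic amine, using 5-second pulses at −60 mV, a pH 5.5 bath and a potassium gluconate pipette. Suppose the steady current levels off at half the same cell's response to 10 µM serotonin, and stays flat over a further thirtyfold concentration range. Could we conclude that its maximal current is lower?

Best answer: A compound that can cross membranes may act on the side where you never put it. With these amines, the neutral base enters the cell and inhibits the transporter from within, which can fake a low maximum at pH 7.4. Labs differ on this, so check for it in any data taken at that pH.

That route needs an appreciable supply of neutral base, however, and your bath holds about 80-fold less. At pH 5.5, amplitudes are largely reliable, and continuing accumulation should bend the curve downward, whereas yours would be flat. A slow decay would still need testing by a direct switch into blocker, but you are claiming nothing about decay.

So yes. Fit I = Imax·C/(Km + C) as usual, and report a maximum half that of serotonin under your recording conditions.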